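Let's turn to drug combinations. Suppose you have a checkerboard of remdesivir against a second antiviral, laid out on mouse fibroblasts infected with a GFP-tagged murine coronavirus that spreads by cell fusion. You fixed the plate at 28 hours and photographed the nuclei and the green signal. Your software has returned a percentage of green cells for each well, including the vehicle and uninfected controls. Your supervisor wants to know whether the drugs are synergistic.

Before calculating synergy, ask what the software missed. Dying syncytia lose GFP, and some stay attached, so their nuclei get called uninfected. That probably affects vehicle wells most, distorting the reference for your whole checkerboard.

So find syncytia using DAPI alone. Keep large clumps, merge nearby nuclei, and choose cutoffs that recover hand-marked syncytia but almost nothing in equally crowded uninfected wells. Report their number and area beside GFP area and cell count.

Now take the fraction of nuclei in a green region or a syncytium, counting each once. Fractional inhibition is (vehicle − treated) / (vehicle − uninfected). Only then compare each combination with the Bliss expectation, A + B − AB, where A and B are the single-drug inhibitions.

How much will this change your answer? That isn't established, so overlay the masks and see how many syncytia are dark in each condition. Check drug-only wells for clumping and toxicity, too. And remember that you cannot score cells that have floated away. If many have, repeat the experiment and fix earlier.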